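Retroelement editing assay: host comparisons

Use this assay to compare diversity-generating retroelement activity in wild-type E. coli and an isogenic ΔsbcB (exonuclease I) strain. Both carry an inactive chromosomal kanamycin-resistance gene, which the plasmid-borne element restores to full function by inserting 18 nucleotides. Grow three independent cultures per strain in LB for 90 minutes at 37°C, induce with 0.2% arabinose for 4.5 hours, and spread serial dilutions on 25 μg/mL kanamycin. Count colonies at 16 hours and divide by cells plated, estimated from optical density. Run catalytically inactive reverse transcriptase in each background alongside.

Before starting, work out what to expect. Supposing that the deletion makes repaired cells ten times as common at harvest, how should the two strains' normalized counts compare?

Each colony comes from a cell that carried a repaired gene and then grew on kanamycin, so the normalized count is the repaired fraction multiplied by the plating efficiency of those cells. Dividing by cells plated allows for any difference in culture density at harvest.

Could the deletion change kanamycin tolerance enough to distort the comparison? It would have to let unrepaired cells form colonies, or stop a substantial share of repaired cells from doing so. However, 25 μg/mL is several times the concentration that inhibits sensitive E. coli and well below what a fully functional resistance gene protects against. Exonuclease I degrades single-stranded DNA and has no direct role in kanamycin uptake or action, and both strains make the same restored enzyme. A modest shift in tolerance would therefore leave the same cells growing. The inactive reverse transcriptase controls should give few or no colonies in either background.

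Expect the ΔsbcB strain to give normalized counts about ten times those of the wild type.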